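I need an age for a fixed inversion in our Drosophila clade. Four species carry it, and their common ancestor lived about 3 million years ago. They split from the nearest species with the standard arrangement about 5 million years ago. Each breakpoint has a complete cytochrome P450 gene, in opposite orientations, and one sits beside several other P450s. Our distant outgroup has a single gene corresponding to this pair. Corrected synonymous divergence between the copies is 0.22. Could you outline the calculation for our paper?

Both genes are complete, and one sits in a family cluster. That suggests a tandem pair that existed before the inversion broke between them and flipped one to the far end. The result looks like staggered-break repair, which creates copies at the moment of inversion, but the genes would have started diverging earlier. Your outgroup could have split before they duplicated, and such breaks are too common to discount just because one event is simpler than two.

1. Start with the species. Your carriers bracket the inversion at 3 to 5 million years ago. This is your working answer.

2. Align the two breakpoint regions with each other and the standard arrangement, keeping the noncoding DNA. Staggered breaks copy an arbitrary stretch, so look for shared intergenic sequence and truncated or decayed genes.

3. Make a gene tree of the pair, the neighboring P450s and the outgroup genes. Inspect the nearest standard species too. If it has both copies side by side, you have strong evidence that duplication came first.

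4. Date the duplication with T = K/(2r). Synonymous sites suit your intact genes, whereas a duplicated segment would call for noncoding sites. Leave out any flanking transposons. With r about 0.011 per site per million years, T = 0.22/0.022, or about 10 million years. Attach uncertainty from both K and r.

5. Compare the estimates. You could adopt T if it fitted the bracket and the structure indicated staggered breaks. Here it is twice the older limit, so unless the uncertainties are very wide, plot the inversion at 3 to 5 million years and the duplication separately.

6. Should the bracket prove unusable and the structure uninformative, write only that the inversion is no older than approximately 10 million years.

Mention that ancestral polymorphism could make the inversion predate its bracket, and that gene conversion after inversion would undermine the upper bound.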